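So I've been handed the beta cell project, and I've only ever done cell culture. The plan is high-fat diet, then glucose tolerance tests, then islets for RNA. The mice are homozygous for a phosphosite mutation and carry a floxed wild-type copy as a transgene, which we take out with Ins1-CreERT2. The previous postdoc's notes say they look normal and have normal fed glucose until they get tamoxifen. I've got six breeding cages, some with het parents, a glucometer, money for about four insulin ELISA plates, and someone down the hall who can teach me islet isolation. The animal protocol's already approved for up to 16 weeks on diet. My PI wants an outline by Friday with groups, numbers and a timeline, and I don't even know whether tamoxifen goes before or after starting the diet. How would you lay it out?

I'd give tamoxifen first, which tests whether beta cells need the phosphosite to adapt to the diet. Giving it afterwards is better for asking whether they need it to maintain compensation, but tamoxifen then disturbs weight and glucose mid-experiment.

Use homozygous, transgene-positive littermates with and without Cre, all given tamoxifen, on either 60% fat or matched control diet. Aim for 10 to 12 in each of those four groups, starting with males, which respond more strongly. From your het parents, add tamoxifen-treated heterozygous transgene carriers on high fat: 10 to 12 without Cre as your default control, and six to eight with it to check for Cre effects. Normal fed glucose doesn't show that the transgene rescues under dietary stress, because mutant protein may outnumber the wild type. Count Cre-negative homozygotes as controls only if they match the hets on high fat, or they could hide your effect.

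Genotype the breeders now and allow three to four months for the first cohort. Six cages with some het parents will mean staggered cohorts, each containing all groups, so treat the first as your pilot. At eight weeks old, run a baseline glucose tolerance test (GTT), then give tamoxifen, typically 75 to 100 mg/kg daily for five days, as your protocol allows. Wait three weeks, repeat the GTT and start the diet. Check weight and fed glucose at least weekly from tamoxifen onwards, run GTTs at diet weeks 6 and 12, and take islets at week 14, leaving two weeks spare. Collect earlier if any group starts to deteriorate. Tell your PI nine months for the first cohort and about a year overall.

For GTTs, fast for six hours, inject 1 to 1.5 g/kg glucose intraperitoneally, and read at 0, 15, 30, 60 and 120 minutes. Four ELISA plates hold about 160 samples in duplicate, so prioritise the 0 and 15 minute plasma from week 12 (about 125 samples) and freeze the rest.

While the mice breed, learn injections and islet isolation on spare animals, and check deletion in their islets with and without tamoxifen, since CreERT2 can be incomplete or leaky. Also blot total and phosphorylated protein in islets from Cre-negative homozygotes and mice without the transgene, since abundant mRNA can yield little protein. For RNA, lyse 100 to 150 handpicked islets per mouse straight away, from five or six mice per group.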